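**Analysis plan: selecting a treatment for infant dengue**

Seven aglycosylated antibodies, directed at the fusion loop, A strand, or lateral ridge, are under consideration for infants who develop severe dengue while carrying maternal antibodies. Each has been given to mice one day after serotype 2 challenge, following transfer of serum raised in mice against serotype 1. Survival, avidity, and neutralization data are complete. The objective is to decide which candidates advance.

The transferred serum came from mice, whereas the intended patients carry their mothers' antibodies. Because rescue probably involves competition with the enhancing repertoire, existing failures may be specific to mouse serum and will inform ranking only.

**Primary analysis.** Advancement will depend on survival with sera from three human donors, each convalescent from a primary infection other than serotype 2. Sera will be dose-piloted and analyzed individually, with all seven candidates tested on the existing schedule. A valid run requires survival in nonimmune-serum and protective-antibody controls, and humane endpoints in enhanced mice receiving a nonbinding Fc-silenced antibody.

**Secondary analysis.** At each serum's peak enhancing dilution, we will express 48-hour K562 infection with candidate as a fraction of infection without it. Fractions below about 0.5 at 1,000 ng/mL will count as predictions of protection. Avidity and neutralization will be compared only among antibodies sharing an epitope class.

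**Limitations.** The threshold is weakly supported, will be recalibrated against survival, and will exclude nothing by itself. Human serum could merely be less demanding, and protection in mice does not establish benefit in infants.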